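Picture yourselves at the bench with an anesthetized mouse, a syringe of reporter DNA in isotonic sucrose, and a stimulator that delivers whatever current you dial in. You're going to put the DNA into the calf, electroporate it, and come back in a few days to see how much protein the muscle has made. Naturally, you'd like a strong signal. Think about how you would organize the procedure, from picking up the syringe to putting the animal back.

Most people would inject, let the DNA soak in, and then pulse. Unfortunately, one minute of soaking loses about half the expression in mouse calf muscle. You still get far more than with injection alone, so nothing looks wrong.

What changes during that minute? Sucrose conducts poorly, and injecting it lowers the local conductance. But the muscle starts recovering right away, and within five minutes it's back at baseline. Your stimulator holds current constant, and voltage is current divided by conductance. So the longer you wait during that recovery, the less voltage you get, and the weaker your field. That's probably why expression falls, though the DNA may also be drifting away or breaking down. Prompt pulsing works whichever it is.

So dial in everything first: five square pulses, 4 milliseconds each, 50 milliamps, with a 120 volt limit. Only then pick up your electrode needle. Get the first electrode through the fascia, inject your 50 microliters, go 2 millimeters farther to center the electrodes, and fire straight away.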